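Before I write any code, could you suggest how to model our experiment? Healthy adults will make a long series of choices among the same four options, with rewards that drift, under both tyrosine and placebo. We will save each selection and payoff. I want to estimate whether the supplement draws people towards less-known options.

Standard models add a bonus for repeating the last choice, which overlooks older habits. In this population and task, they put tyrosine's exploration effect around zero, while a better-fitting decaying trace yields a borderline reduction.

Fit both. Starting each session at zero, update each option's repetition term by H ← H + α(chosen − H), coding chosen as 1 or 0. Fix α at 1, then estimate it within 0–1.

Should the answers diverge, refit simulated exploration, repetition and α shifts, alone and together. Prefer the trace if it separates them and predicts your held-out choices better. Otherwise, give both answers.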